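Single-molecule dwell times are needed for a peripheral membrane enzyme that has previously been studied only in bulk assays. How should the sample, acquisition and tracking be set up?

Use TIRF on a fluid supported bilayer, with singly labeled enzyme that retains its bulk activity. Label effects vary, so compare membrane binding and activity with unlabeled enzyme. Test a nearly fully labeled prep alone, since unlabeled molecules can hide defects in those you track.

- Match the bulk assay's lipids, block defects with casein, and add an oxygen scavenger and Trolox. Start with 10 pM enzyme carrying a photostable dye, aiming below 0.05 spots per µm².
- Begin with 20 ms frames, then adjust so typical visits span at least ten. Measure bleaching on immobilized enzyme at identical settings.
- Track in TrackMate, allowing roughly 1 µm steps and one-frame gaps. Exclude permanently stuck spots and tracks under three frames.

Collect over 1,000 tracks on each of three bilayers, fit the survival curves, and subtract the bleaching rate from the fitted rate. If bleaching dominates, space the frames further apart. Image early if the enzyme modifies lipids, since accumulating product can change binding.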